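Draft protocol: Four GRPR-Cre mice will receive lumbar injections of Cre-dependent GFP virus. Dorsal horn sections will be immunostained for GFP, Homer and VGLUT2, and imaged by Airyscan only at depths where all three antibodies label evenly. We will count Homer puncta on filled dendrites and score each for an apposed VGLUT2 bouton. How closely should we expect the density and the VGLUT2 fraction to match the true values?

Comments: Antibody penetration is the usual concern, but your depth restriction deals with it. What remains is that a single stain decides which objects enter the count. Its sensitivity may vary with cell type, and whatever it overlooks drops out of both the total and any fraction calculated from it.

On mouse GRPR neurons, Homer is faint or nearly invisible at many excitatory synapses, even with strong staining next door and ordinary Homer1 mRNA levels. This is unexplained. Expect the density to be low by an uncertain margin. The fraction could err either way if the missed synapses favour particular inputs. Count a genetically delivered marker instead:

1. Co-inject AAV9-hSyn-flex-PSD95-tagRFP and AAV8-CAG-flex-GFP at about 5 × 10⁹ and 2.6 × 10⁸ genome copies, respectively, per 300 nl.
2. Perfuse with 4% formaldehyde around 18 days later.
3. Stain for GFP and VGLUT2, leaving red free for the tag.
4. With VGLUT2 hidden, mark tagRFP puncta in dendrites expressing both constructs, and calculate their density.
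5. Reveal VGLUT2 and divide apposed puncta by marked puncta.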